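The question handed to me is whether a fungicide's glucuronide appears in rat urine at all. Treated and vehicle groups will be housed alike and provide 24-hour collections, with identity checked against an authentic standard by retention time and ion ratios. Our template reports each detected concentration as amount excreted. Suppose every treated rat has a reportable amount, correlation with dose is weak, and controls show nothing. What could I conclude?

A misidentified peak is the natural fear, but the authentic standard and blank controls would answer it.

I do notice that the reported value folds in a second measurement, which can blur a relationship when there is little unwanted variation for it to offset. Daily urine volume often does this to dose correlations in uniformly housed rats, probably because collection error outweighs the remaining dilution. It could well contribute to a weak fit here.

To mislead me, however, it would need my conclusion to rest on that fit, and I am asked only about presence. Detection is decided before volume enters the calculation. Multiplying by a positive number cannot create a peak or erase one.

I would leave the template alone, report the amounts and conclude that the glucuronide appears in urine after these treatments.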